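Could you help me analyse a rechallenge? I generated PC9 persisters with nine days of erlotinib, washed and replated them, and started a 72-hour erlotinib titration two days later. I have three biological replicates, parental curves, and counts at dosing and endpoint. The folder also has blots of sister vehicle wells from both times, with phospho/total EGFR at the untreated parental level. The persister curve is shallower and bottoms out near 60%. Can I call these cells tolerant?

Yes, provided the difference holds across your replicates. A rechallenge can mislead when the original drug's effect outlasts the wash, leaving the vehicle wells inhibited and flattening the curve. Your vehicle wells had parental levels of EGFR phosphorylation at both dosing and readout, so they are a sound reference and the standard analysis applies.

1. Divide each treated count by the mean vehicle count for the same population and replicate.
2. Fit each biological replicate separately. Compare persisters with parental cells by area under the curve across the same concentrations, and give the uncertainty.
3. Report the persister IC50 as not reached. Use IC30 if you need a concentration to compare.
4. Show change from the counts at dosing, which distinguishes net growth from net loss. If the populations divide at different speeds, add the usual growth-rate correction to check that slower division does not explain the gap.

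If the difference remains, state that the cells retained erlotinib tolerance when rechallenged two days after washout. Include your existing blots with the figure.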